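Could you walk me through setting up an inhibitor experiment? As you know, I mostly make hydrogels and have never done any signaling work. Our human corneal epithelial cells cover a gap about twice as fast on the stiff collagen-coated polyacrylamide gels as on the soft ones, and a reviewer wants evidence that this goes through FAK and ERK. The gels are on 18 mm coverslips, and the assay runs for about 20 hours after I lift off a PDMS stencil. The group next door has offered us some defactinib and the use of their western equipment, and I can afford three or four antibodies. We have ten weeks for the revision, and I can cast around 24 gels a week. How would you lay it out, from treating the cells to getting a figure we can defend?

I'd test soft and stiff gels with DMSO (the solvent control), defactinib and trametinib, which blocks ERK activation through MEK. Measure migration, then use westerns to test whether stiffness activates the pathway and each drug suppresses its target.

1. Buy trametinib and antibodies against FAK pY397, total FAK, phospho-ERK1/2 and total ERK1/2.
2. In weeks 1 and 2, find doses on stiff gels. Try 0.3, 1 and 3 µM defactinib and 3, 10 and 30 nM trametinib, keeping DMSO at 0.1%. Choose the lowest that strongly suppresses phosphorylation for 20 hours without killing or detaching cells. Judge defactinib by pY397 and trametinib by phospho-ERK, but blot both kinases at 2 and 20 hours against time-matched DMSO, since signals can rebound.
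3. In weeks 3 to 6, run four independent experiments. Six conditions with two migration gels and two western gels each use your weekly 24. Pretreat for an hour, lift the stencil and keep the drug present. Image the same positions at 0, 6, 12 and 20 hours.
4. Harvest western gels about two hours after lifting. Rinse with cold PBS and invert each coverslip onto 50 to 80 µL of cold RIPA buffer with protease and phosphatase inhibitors, using the same drop for duplicates. Load equal protein, around 10 µg, and block with BSA.
5. In weeks 7 and 8, confirm with PF-573228 or FAK siRNA, because defactinib also inhibits PYK2. Repeat migration after mitomycin C pretreatment to exclude proliferation. Keep the last two weeks for repeats and writing.

Show gap images, edge speed before closure, and blots with phospho-to-total ratios. Plot each independent experiment as one point and test the stiffness-by-drug interaction with two-way ANOVA.

The convincing result is higher phosphorylation on stiff gels, with both drugs shrinking the stiff-to-soft speed ratio. Equal proportional slowing only shows a general requirement for migration. If defactinib also lowers phospho-ERK while trametinib spares pY397, that supports FAK acting upstream. Otherwise, describe their contributions without claiming an order. Depending on the cells and drug, a working FAK inhibitor can leave phospho-ERK lower, unchanged or even higher, so check the direction in your pilot blots.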